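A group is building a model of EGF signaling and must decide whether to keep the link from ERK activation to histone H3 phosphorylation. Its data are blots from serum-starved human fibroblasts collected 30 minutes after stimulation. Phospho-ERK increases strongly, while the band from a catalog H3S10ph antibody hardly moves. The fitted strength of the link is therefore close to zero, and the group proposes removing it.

The link rests on one antibody whose tolerance of lysine-9 dimethylation is unknown. Let P represent S10ph alone and D represent H3K9me2S10ph. Then signal = a(P + fD), where a is sensitivity and f is relative recognition of D. For many antibodies f is near zero, giving Δsignal ≈ aΔP. Yet the detectable EGF response in these cells lies in D.

Therefore, measure D with a peptide-validated dual-mark antibody alongside conventional S10ph, normalize each to total H3 and vehicle, and refit them as separate outputs. Published findings conflict, so verify that D rises here.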